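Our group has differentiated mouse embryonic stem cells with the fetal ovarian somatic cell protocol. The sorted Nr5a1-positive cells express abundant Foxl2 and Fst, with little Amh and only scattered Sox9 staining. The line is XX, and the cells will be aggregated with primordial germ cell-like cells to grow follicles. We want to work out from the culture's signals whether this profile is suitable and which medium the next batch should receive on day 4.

Begin with how the profile arises. Early CHIR99021 activates WNT signaling and drives Nr5a1 induction. The later media carry the cells toward a gonadal supporting fate, which under this recipe is ovarian. Foxl2 and Fst should therefore be high, while Amh should be low at this fetal-like stage.

That outcome is a problem when someone wants Sertoli-like cells from an XY line. In that case, 20 μM IWR1 is added on day 4 to inhibit WNT, with BMP4 and FGF9 retained.

Here, XX cells are being prepared to build follicles. Follicles require granulosa cells, whose fetal precursors express Foxl2, and WNT signaling supports that identity. It follows that the profile is suitable and that inhibiting WNT would work against the goal.

Continue with the ordinary day 4 medium, containing 20 ng/mL BMP4 and 2 ng/mL FGF9 without IWR1. Harvest on the usual schedule and proceed to aggregation. Scattered Sox9 does not by itself imply Sertoli differentiation, because Pax8-positive supporting-like cells express it in XX cultures too. PAX8 staining can check that explanation.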